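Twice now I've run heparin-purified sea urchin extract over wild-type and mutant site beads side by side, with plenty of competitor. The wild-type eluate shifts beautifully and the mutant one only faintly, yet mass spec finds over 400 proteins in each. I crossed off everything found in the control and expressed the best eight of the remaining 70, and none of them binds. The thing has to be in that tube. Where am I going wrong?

You probably crossed it off. Your mutant eluate shifts faintly, so the factor is in that tube too, and mass spec can easily identify it in both. Subtracting the lists discards a protein even if it is tenfold enriched, while your 70 survivors are likely to be mostly scarce contaminants that happened to be missed in the control.

Before making more extract, have the facility reanalyse both experiments by peptide intensity, with every protein restored. Normalise to the bulk background and plot the wild-type to mutant ratio from one experiment against the other. Meanwhile, run twofold dilutions of your eluates in the gel shift. If the activity differs about eightfold, look for well-supported proteins enriched roughly that much both times, even those without a known DNA-binding domain. Check that the search database covers your species well, and add a translated transcriptome from the right stage if it doesn't, since a missing gene model would also hide the factor.

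If nothing stands out, bind twice in opposite orders. Split the extract between the beads as before, but keep the supernatants. Put the mutant supernatant on fresh wild-type beads and the wild-type supernatant on fresh mutant beads, then compare those eluates. The first round removes sticky proteins from both halves and your factor from the control. Check by gel shift that activity stays in the first mutant supernatant and largely leaves the wild-type one. If the mutant beads take much of it, you need a mutant that no longer competes at all.

Some background will remain, so do three or four replicate pairs with label-free or TMT quantification. If it still swamps things, dilute the wild-type eluate back to binding salt and divide it between fresh wild-type and mutant beads. Use less competitor in this round, because there is much less protein. Elute in salt steps and look for proteins whose abundance follows the activity.

The other real possibility is that the factor needs a partner or modification, so failure to bind when expressed alone doesn't fully clear your eight. Revisit any that rank well, and coexpress proteins with matching ratios. A supershift or depletion of the native activity is the better test where you have an antibody.

Should the ranking leave too many candidates, UV crosslink the complex to labelled probe and run it on an SDS gel. That gives you the approximate size of the subunit touching the DNA before you clone anything else.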